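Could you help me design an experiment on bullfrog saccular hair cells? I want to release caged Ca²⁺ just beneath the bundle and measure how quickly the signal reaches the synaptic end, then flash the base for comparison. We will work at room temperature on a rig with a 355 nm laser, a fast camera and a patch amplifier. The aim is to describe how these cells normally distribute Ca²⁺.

Most people would start by putting cage and dye in a whole-cell pipette, since that sets their concentrations. But the pipette also exchanges solutes with the cytosol. In outer hair cells of young rats and mice, whole-cell loading gives apex-to-base spread about three times slower than AM loading of intact cells. That factor is not a conversion for frog cells, but you should treat loading as a possible influence and start with the membrane intact.

Use the rodent recipe as your starting point:

1. Dissolve NP-EGTA AM and Fluo-4 AM at 4 mM in DMSO. Dilute to 20 µM just before use, in medium with 250 µM sulfinpyrazone.
2. Load by incubation. Rodent explants get 40 min at 37°C in DMEM, followed by three L-15 rinses. For frog tissue, substitute amphibian saline and room temperature, and adjust the time to obtain usable fluorescence.
3. Begin imaging immediately at 22–24°C, passing over cells with swelling or blebs. Excite at 470/40 nm and collect at 525/50 nm, going confocal if the surrounding tissue is too bright.
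4. Aim a 355 nm spot, roughly 5 µm wide, at the apex or base for 5–150 ms.
5. Compute (F − F₀)/F₀ for each pixel and display it against time and position along the cell. The distance the front advances per unit time is your speed.
6. When a response plateaus, lower the flash until it is clearly smaller. The dye is probably saturating, which could overstate speed and mask a directional difference. Give speed as a function of amplitude if it changes.

Should you need currents too, add perforated patch to AM loading, with 120 µM gramicidin and 10–20 min for perforation. This gives large responses in rodent outer hair cells, but its effect on spread is unsettled. Record currents in a separate group, and take both of your directional speeds from unpatched, AM-loaded saccular cells.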